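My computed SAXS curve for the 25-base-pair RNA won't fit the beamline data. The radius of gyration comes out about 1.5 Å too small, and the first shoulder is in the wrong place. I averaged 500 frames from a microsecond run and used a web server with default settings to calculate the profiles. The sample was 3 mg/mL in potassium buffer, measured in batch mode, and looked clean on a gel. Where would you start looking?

I'd start with the profile calculation. Many servers have hydration defaults tuned for proteins, while RNA carries a dense shell of water and potassium that raises its apparent Rg and can shift the shoulder. Recalculate 20 to 50 frames with WAXSiS to test the water contribution. For the ions too, use your solvated trajectory and a matching buffer simulation in GROMACS-SWAXS. A quicker check is to fit the shell contrast and excluded volume in CRYSOL or FoXS, though extreme values can hide a wrong structure. Average intensities across frames, and check that the q units match.

Next, suspect the sample. Blunt duplexes can stack end to end, and a gel can miss weak association that inflates Rg. Look for a low-q upturn, an excessive molecular weight from I(0), or a P(r) tail well beyond roughly 80 Å. Measure at 0.5, 1 and 3 mg/mL against dialysis-matched buffer. If Rg falls on dilution, extrapolate to zero concentration or use SEC-SAXS. Repulsion would lower the measured Rg, so it wouldn't explain your gap.

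If both check out, your simulated helix may be too compact. Calculate an ideal A-form duplex the same way, and compare your longest and shortest frames. If longer structures fix both Rg and the shoulder, reweight the ensemble or try another force field and water combination.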